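Freshly cut slices of mature human brain organoids attach to coated glass, and cells sprout and migrate from them. In practical experience, slices kept floating for weeks, or even just days, fail to attach. Organoids older than about 100 days often have a necrotic core, so it is tempting to slice them young and float the slices until needed. That precaution can leave you with tissue that will not stick.

**What should I do instead?**

Keep the organoids intact until plating day. Cut 200–250 µm slices, let them recover in the incubator for 1–3 hours, and plate them. This schedule works, although it has not been compared side by side with delayed plating, and three hours is not a measured limit.

**What about the necrotic core?**

Accept some necrosis. In practical experience, cortical organoids generally have less than unguided ones, and their dead centre falls out at cutting or within a few days. The remaining ring attaches and sprouts, so keep it.

**Why would floating prevent attachment?**

The cause is unknown. One untested explanation is that the cut surface heals and becomes less adhesive. Another is that floating slices curl or round up, so too little tissue touches the glass. Cutting on plating day avoids both.

**What if I need a delay?**

Test it first on several organoids from one batch. Slice half early and float the slices for your intended delay. Cut the rest on plating day. Plate about ten slices per group identically. Count attached slices after the day-two medium change, and inspect outgrowth on day four. This shows whether delay matters, but not why.

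If delayed slices do clearly worse, cut on plating day. If both groups attach and sprout well, that delay is acceptable. If both fail, check coating, handling and tissue health, then repeat.

**How widely does this apply?**

The failure is known from coated glass in a microfluidic chip. Slices floated overnight can attach to coated porous membranes after settling for an hour in a small droplet. Do not assume that this carries over to glass or longer delays.

**When is slicing early still right?**

Slice early to limit necrosis when the tissue will stay in suspension, or will go straight onto a membrane and remain there. When mature slices must attach to glass, accept some necrosis and cut them on the day you plate them.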